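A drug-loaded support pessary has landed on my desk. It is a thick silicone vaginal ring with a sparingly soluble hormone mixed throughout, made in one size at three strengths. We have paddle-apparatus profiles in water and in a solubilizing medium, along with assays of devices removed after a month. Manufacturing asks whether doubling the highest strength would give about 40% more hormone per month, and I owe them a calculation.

Their figure is the square root of two, which presumes that diffusion through silicone is the bottleneck. But the hormone must also pass through a tiny pool of vaginal fluid. Once that pool is saturated, the device can release only as fast as drug is cleared, even though stronger devices still run faster in solubilizing medium.

Superimposed water profiles would make me suspicious. What would persuade me is equal monthly loss from the top two strengths, well short of sink release, with plenty left inside. My provisional answer would then be that doubling adds essentially nothing.

To model the existing strengths, I'll represent each sink profile as an initial burst plus fast and slow exponential pools. I'll preserve their sizes and divide both rates by (1 + γ), tuning γ strength by strength to the mean loss from removed devices. On a plateau, γ must climb with loading. I won't extrapolate it to the doubled strength.

The saturation explanation comes from one product and wasn't measured directly, so our geometry needs its own threshold. Assaying worn double-strength devices would test my answer.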